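## When co-staining is circular

A mouse BAC reporter described as replacing a gene's coding region with GFP can retain a short, in-frame piece of that gene. In the retina, an antibody against the native protein can then stain the resulting fusion, giving visually complete overlap with GFP. That overlap cannot tell you whether the reporter is faithful.

The fusion causes the staining, and expressing it in other cells reproduces the overlap. The antibody most likely binds the retained fragment, which can be just two dozen amino acids. However, comparing fusion-expressing tissue with normal tissue isn't like-for-like, because the linker and GFP come along too. Binding to either would equally invalidate the overlap.

Don't trust the strain description alone. If you must choose today, validate against an independent cell-type marker.

## Check your line

If you plan to use overlap as evidence, amplify and sequence the transgene junction with primers in the 5′ untranslated region and GFP, and compare any retained residues with the antibody's immunogen. Also stain transgenic and nontransgenic tissue together, omitting anti-GFP.

A normally nuclear protein appearing in the cytoplasm and tracing GFP is a warning, though a fusion sharing the native compartment gives no such clue. To confirm recognition of a fusion, express it and plain GFP separately in other cells and stain both. Higher gain can reveal native staining beside an overexpressed fusion.

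## Validate independently

This approach is workable, though not shown to beat other independent readouts.

1. Choose a marker, M, and account for any other cell types it labels.
2. Stain for M and the native protein in nontransgenic animals, and for M and GFP in age-matched transgenics.
3. With X as native protein or GFP, calculate composition as N(X+ and M+)/N(X+) and coverage as N(X+ and M+)/N(M+).
4. Compare both fractions at two or more stages, ideally spanning a change in native expression.

Even a fusion reporter can match within about five percentage points. Because the animals and stains differ, this supports agreement between populations only. For cell-by-cell evidence, first try an antibody or in situ probe against a region absent from the transgene product.

## How far it holds

The artifact occurs with the GENSAT Lhx4::EGFP line and rabbit polyclonal anti-LHX4 (Proteintech 11183-1-AP), and also when chick retina expresses the fusion. Check before relying on overlap with other BAC lines, knock-ins or antibodies. Ordinary co-staining remains appropriate when the reporter lacks the antibody's epitopes and staining matches the nontransgenic pattern.

By default, sequence the junction before counting double-positive cells, and use an independent marker until you know the antibody ignores the reporter.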